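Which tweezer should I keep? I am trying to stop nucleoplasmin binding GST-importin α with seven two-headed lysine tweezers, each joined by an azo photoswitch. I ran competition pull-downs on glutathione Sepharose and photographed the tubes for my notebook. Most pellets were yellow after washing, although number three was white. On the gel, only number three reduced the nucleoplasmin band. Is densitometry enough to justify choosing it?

Those yellow pellets suggest that most of your tweezers bind the resin, which can conceal inhibition. Number three may merely stick least. Check using bait-free beads, nucleoplasmin and each compound.

Compare all seven by fluorescence anisotropy. Preincubate 50 nM fluorescent localisation-signal peptide with 20 µM tweezer, then titrate importin while keeping both concentrations fixed. Don't form the complex first, because displacement can fail. Fit each apparent KD and divide by the solvent-only KD. Keep the compound with the largest reproducible increase, treating differences within the uncertainty as ties.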